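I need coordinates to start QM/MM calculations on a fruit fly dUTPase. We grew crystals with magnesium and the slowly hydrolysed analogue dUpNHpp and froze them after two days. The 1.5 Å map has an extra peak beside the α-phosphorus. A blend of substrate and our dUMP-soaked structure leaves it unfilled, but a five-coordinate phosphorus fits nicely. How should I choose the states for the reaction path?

Settle the product geometry before treating that species as real. Age identical analogue co-crystals, adding no fresh analogue, until omit maps lose the β- and γ-phosphates, then build the remaining phosphate from density. Product formed in place can keep its just-inverted pose even without ordered magnesium or leaving group, whereas soaked dUMP can relax and vacate the new oxygen's site. If substrate plus this product fills your peak, the map gives no reason to include an intermediate. This behaviour is known from one enzyme, so compare both product poses yourself.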